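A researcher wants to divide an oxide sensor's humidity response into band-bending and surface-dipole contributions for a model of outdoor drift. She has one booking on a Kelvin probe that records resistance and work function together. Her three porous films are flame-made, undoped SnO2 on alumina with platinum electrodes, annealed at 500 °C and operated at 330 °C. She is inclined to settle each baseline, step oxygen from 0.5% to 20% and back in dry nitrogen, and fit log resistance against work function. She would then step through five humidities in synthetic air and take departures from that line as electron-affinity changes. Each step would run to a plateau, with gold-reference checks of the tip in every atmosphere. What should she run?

The method rests on dry oxygen changing band bending while leaving electron affinity nearly constant. On a cool surface, oxygen could linger as a molecular adsorbate and contribute a dipole, contaminating the calibration. At 330 °C it should mainly take up electrons as atomic species or fill surface vacancies, so the assumption is reasonable, though not exact. Oxygen could also enter the bulk and alter the donor density, but that exchange should be slow in films annealed at 500 °C and never taken below 0.5% oxygen. Any appreciable uptake, or continuing loss of residual hydroxyls, would probably show as a return sweep that fails to retrace.

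Water can form hydroxyls that release electrons, displace adsorbed oxygen, or leave polar surface groups. The first two effects move the film along the calibration line and the third moves it off, which is the separation wanted. Condensation in the pores and conduction through water on the alumina are implausible at this temperature. Adsorption on the cooler tip is a more credible risk because it would imitate a dipole change, but the gold checks in every atmosphere already address it.

The probe sees the top of the film while current flows deeper down, yet an undoped porous layer held to a plateau should experience the same gas throughout, since neither oxygen nor water is steadily consumed. Very fine flame-made grains may be depleted throughout, in which case band bending really means a shift of the Fermi level across the grain. The fitted slope accommodates that without assuming a value, and the division remains useful for a drift model. A substantial platinum contact contribution is likewise largely absorbed into the empirical fit.

She should run the sequence as proposed on all three films, fit each film to its own dry oxygen line, and read the humid work-function departures at equal resistance as electron-affinity changes.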